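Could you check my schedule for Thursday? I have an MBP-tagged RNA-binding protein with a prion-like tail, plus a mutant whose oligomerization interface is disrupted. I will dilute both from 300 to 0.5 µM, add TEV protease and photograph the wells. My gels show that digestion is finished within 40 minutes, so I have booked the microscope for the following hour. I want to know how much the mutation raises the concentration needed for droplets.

Imaging straight after digestion is customary, but it can exaggerate your mutant's defect. Weakly interacting prion-like proteins can stay clear for 10–12 hours after complete cleavage, even at concentrations that eventually form droplets. A clear well during your booking would therefore set no lower bound.

Move the booking to Friday. Seal the wells immediately after adding TEV, hold the temperature constant for at least 12 hours, and score both proteins at the same elapsed time. Look again around 24 hours, and keep waiting if droplets have reached lower concentrations.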